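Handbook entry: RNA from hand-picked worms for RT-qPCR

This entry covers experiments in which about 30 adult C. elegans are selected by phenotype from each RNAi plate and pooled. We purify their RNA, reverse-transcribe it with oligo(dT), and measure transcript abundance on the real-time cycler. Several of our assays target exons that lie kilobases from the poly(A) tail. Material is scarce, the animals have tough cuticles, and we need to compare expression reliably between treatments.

Open the worms by bead milling, with no digestion beforehand. The buffer and settings below are starting points that need testing on your material.

1. Leave out the detergent and proteinase K incubation used for genotyping, even as a softening step. This choice matters most. The incubation can substantially degrade RNA, probably because nucleases remain active during slow lysis, and later milling or cleanup cannot reverse that. Milling alone recovers about as much RNA and keeps it essentially intact.
2. Before picking, load each mill-compatible tube with a 5 mm RNase-free steel bead and 350 µL RLT containing 1% beta-mercaptoethanol, working in a fume hood. The guanidine buffer will inactivate nucleases as they are released.
3. Add washed worms in minimal liquid and confirm their transfer. Excess liquid dilutes the buffer.
4. Run the TissueLyser immediately at room temperature for 2 minutes at 20–30 Hz. Reverse the rack and repeat so that all tubes are treated evenly.
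5. Centrifuge at full speed for 3 minutes and collect the supernatant, leaving debris that could clog the column. Freeze it at −80°C if you must pause.
6. Add an equal volume of 70% ethanol to allow binding, purify on an RNeasy column, and elute in the smallest permitted volume to keep the RNA concentrated.
7. Measure yield by fluorometry and integrity by capillary electrophoresis. Look for sharp ribosomal peaks and an RNA Quality Number of at least 8. Damaged RNA can have a normal concentration while making targets far from the tail read falsely low.
8. If carcasses remain or yield is low, mill longer or use smaller beads. If integrity is poor, reduce waiting and warming.

The supporting evidence is narrow, so run this procedure on three spare pools before using experimental animals, and do so again for each new stage or species.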